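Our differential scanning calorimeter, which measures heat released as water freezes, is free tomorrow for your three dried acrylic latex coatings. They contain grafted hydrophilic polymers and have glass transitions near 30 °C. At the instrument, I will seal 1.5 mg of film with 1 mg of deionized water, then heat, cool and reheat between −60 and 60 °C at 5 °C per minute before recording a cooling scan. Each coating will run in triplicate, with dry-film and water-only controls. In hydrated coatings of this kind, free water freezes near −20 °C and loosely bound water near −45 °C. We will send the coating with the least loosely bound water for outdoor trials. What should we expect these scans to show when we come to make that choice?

The films enter the pans dry, so loosely bound water can appear only if the added drop moves into the polymer before the recorded scan. Supply is ample, since 1 mg is two thirds of the film's mass. Evaporation should not matter either, because a sealed headspace of a few tens of microliters holds only micrograms of vapor at 60 °C.

Time is the tighter limit. Uptake is minimal while the drop is frozen, and swelling is slow while the acrylic is glassy. At 5 °C per minute, each excursion from 30 to 60 °C and back lasts twelve minutes, giving about twenty-four minutes in the softened state, or somewhat more as water lowers the glass transition. For an illustrative 100-micrometer film and a diffusivity of a few square micrometers per second, penetration alone takes around an hour. Swelling hydrophilic domains also requires the surrounding matrix to yield, which can take days.

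The first water to enter binds tightly to polar groups and does not freeze at all. The loosely bound population develops mainly after those sites fill, so partial hydration disproportionately removes the signal needed for ranking. The remaining water stays outside the film and freezes as free water.

That large peak could obscure a small one, but a separation of 25 degrees gives five minutes for the signal to recover, so overlap is unlikely to be the obstacle. The dry-film and water-only controls will identify backgrounds without establishing that hydration is complete, and triplicates could agree while all being underhydrated.

The likeliest outcome, though film thickness leaves some uncertainty, is a large free-water peak near −20 °C and little or nothing near −45 °C for all three coatings. Choosing from those scans risks rewarding the slowest uptake. Start soaking the films now, continue until their blotted masses stop changing, and only then seal and scan them, even if that means giving up tomorrow's slot.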